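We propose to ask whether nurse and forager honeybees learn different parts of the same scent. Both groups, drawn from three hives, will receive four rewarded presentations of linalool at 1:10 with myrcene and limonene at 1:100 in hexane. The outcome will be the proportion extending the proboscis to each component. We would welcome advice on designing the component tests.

Review. This aim compares degrees of learning through a pass-or-fail outcome. Under favourable conditions, such outcomes reach their maximum long before ability does. Infection biology has a warning here: a poorly colonising Borrelia mutant can equal its parent in immunodeficient mice, probably because burdens plateau, and fall far behind when the dose is reduced.

Your dose is the test odour. If it is strong enough to elicit extension from weak memories, both groups will seem to learn everything, even if foragers concentrate on linalool and nurses do not. You could discard a real difference.

Please do not rely on the training concentrations, which can hide unequal learning. Specify a common dilution of 1:1000 for every component, tenfold below the weakest in training, alongside 1:100 and 1:10. Use at least 30 bees per group and test in ascending concentration. Confirm in separate nurses and foragers that each odorant can be learnt and discriminated at 1:1000, so that poor detection is not read as poor memory, and make that dilution your primary comparison.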